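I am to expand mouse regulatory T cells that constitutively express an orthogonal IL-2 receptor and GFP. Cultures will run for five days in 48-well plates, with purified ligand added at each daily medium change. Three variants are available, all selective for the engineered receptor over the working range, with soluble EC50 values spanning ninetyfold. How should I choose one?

Stimulating untransduced neighbors would be the standard worry, but all three variants are selective at these doses. I am, however, using potency to predict days of support, which also requires receptors to stay available. When a cytokine is built into its own receptor, a potent variant can signal worse than a weak one, possibly because it engages just after synthesis and causes receptor loss.

That would require the cell to make the ligand along with the receptor. Mine comes from a pipette, so the soluble measurements describe the very use I have in mind, and in that use the weak variant performs poorly.

I'll take the most potent variant, run an ordinary dose titration, and feed at the lowest concentration that gives full expansion.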